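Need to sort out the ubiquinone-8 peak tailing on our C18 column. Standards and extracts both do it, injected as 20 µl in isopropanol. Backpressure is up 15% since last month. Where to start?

Start by replacing the guard column and inline filter, if fitted. Tailing in standards too, with rising pressure, suggests an inlet fouled by lipids or particles. Inject a standard after each change.

- If tailing persists, disconnect the detector, wash out any buffer, and flush with about 20 column volumes of isopropanol at reduced flow, as it is viscous. Backflush if the manufacturer allows it.
- The injection solvent is the next suspect, since 20 µl of isopropanol can distort peaks in a weaker mobile phase. Inject the same mass in 5 µl, a quick test worth doing before the flush. If that helps, keep the smaller volume or dissolve samples in ethanol or mobile phase, checking recovery.
- Remake the column connections, because a small gap causes tailing, especially of early peaks.

If none of this helps, try a known good C18 column. A sharp peak there means the old one has a void or permanent fouling and needs replacing. Running at 35 to 40 °C often improves the shape too, and spinning extracts hard before injection will help the next guard last.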